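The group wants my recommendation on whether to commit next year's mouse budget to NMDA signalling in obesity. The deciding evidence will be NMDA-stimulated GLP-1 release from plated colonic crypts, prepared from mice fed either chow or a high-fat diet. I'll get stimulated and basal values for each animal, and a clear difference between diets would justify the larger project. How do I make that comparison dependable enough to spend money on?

Established crypt cultures can detach rapidly in Mg²⁺-free buffer, the very solution I would normally choose to unblock these receptors. If one diet group lost more crypts, I could mistake that for altered secretion and fund the wrong project.

I'll therefore take spare wells from both groups through the full procedure with 0 or 1.2 mM MgCl₂, leaving others in warm medium and counting fixed fields before and afterwards. Temperature, pH and washing must match. Loss of integrin binding is the likely explanation for detachment, but these counts can only show dependence on magnesium.

If everything holds, with normal viability and secretion, I can omit Mg²⁺. If both buffers lose more than medium does, I'll fix handling and retest. If only zero fails, I'll try 1.2, 0.6, 0.3 and 0.1 mM, since there is no established safe minimum. Residual block would mean that an absent response couldn't rule out receptors.

GLUTag cells tolerate zero magnesium but cannot represent these animals' diets. I'll run the comparison at the lowest concentration both groups tolerate.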